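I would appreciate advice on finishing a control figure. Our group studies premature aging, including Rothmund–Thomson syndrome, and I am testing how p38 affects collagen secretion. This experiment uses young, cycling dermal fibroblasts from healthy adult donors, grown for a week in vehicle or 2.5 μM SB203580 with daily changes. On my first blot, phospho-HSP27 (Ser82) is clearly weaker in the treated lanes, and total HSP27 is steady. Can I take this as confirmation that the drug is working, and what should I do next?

Yes, you can read the blot in the ordinary way. Phospho-HSP27 can mislead in fibroblasts from Rothmund–Thomson patients, where limited evidence shows that it may stay high although p38 is blocked. Those cells need confirmation by loss of the upper band on a total MK2 blot. Your cultures come from healthy donors, in whom phospho-HSP27 normally falls with p38 inhibition, and yours has fallen.

Carry on with the assay you have. Harvest vehicle and treated cells together for each donor while they are still cycling, at a consistent interval after the last medium change. Use unsaturated exposures, divide the phospho-HSP27 signal by total HSP27, and express each treated value relative to its own vehicle control. Repeat this with independent cultures, and show a representative blot with its loading control.

A reproducible decrease supports inhibition, and the band need not vanish, since other kinases can contribute some Ser82 phosphorylation. Keep the dose at 2.5 μM and proceed to your collagen measurements.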